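A simplified medium can omit something essential, and the cells then take the blame.

Pichia yeast grown in diluted salts may suddenly degrade the protein it secretes. The dilution also cuts its ammonium reserve, possibly starving it into releasing proteases. Supplying ammonium chloride at the start appears to protect the product.

Fecal bacteria incubated in diluted fecal fluid take up almost no marker of DNA synthesis. They look dormant, but the fluid is probably just too poor, since an equal volume of rich broth restores labelling.

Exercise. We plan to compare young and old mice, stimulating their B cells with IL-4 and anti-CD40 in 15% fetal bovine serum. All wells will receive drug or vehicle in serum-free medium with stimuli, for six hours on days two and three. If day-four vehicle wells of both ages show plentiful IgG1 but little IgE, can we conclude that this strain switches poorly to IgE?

Solution. Every group passes through a reduced medium, and a shortage shared by all groups looks like an inborn limit. The pulse medium matches the thin salts and fecal fluid, so IgE capacity will be underestimated and the conclusion is unsafe.

In this system, serum supplies glucocorticoids that favour IgE switching. Two six-hour breaks lower IgE but hardly affect IgG1, which therefore cannot vouch for the medium. Include 100 ng/mL corticosterone or dexamethasone in every pulse, and judge the strain from additional wells kept in serum, with matched washes and solvent.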